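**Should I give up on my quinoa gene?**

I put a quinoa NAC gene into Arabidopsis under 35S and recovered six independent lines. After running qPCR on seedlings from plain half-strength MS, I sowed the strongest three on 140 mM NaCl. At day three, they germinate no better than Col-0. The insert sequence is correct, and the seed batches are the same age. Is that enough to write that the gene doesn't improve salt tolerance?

**Best answer**

Not yet, because you haven't shown that it is expressed on the salt plates. A 35S transcript can be plentiful on MS and largely lost under stress, which would hide a benefit. Nobody knows how frequent that is, but checking is cheap.

Sow all six lines and Col-0 with and without 140 mM NaCl. Harvest at least three separate pools of each at 48–72 hours. Since salt delays germination, consider also treating same-stage seedlings with salt or mock for 24 hours.

Using salt-stable references, calculate:

ΔCt = Ct(transgene) − mean Ct(references)

Retention = 2^−(ΔCt on salt − ΔCt on MS)

**Pick your lines again by lowest ΔCt on salt**, and give retention with your germination data.

If expression stays high, your negative result is much more convincing. If just one line drops beyond replicate noise, replace it. If several drop, the tolerance question remains open. In that case, test an unrelated reporter with your promoter and terminator. A stable reporter would justify looking for host microRNA sites to recode synonymously, although that mechanism is still a hypothesis.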